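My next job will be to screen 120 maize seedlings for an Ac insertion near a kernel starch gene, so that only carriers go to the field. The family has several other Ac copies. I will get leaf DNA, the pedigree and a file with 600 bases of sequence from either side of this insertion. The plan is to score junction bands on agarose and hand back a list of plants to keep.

Ac junctions in a family with several copies make me think of transposon display. If I had to discover the neighboring DNA, I would run linear cycles from a tailed Ac primer, let a degenerate walker ending in a palindrome bind for a few cooler cycles, and reamplify from their common tail. That recovers real junctions in maize and spares the work of nesting or ligation.

But the file already gives me both flanks, and the only question is who carries this one insertion. Ordinary PCR with two specific primers answers that directly. A display would add bands from elements nobody asked about, with no assurance of showing mine.

I'll choose a unique stretch of flank for one primer and face it toward an outward Ac primer, aiming for a product of a few hundred bases. The flanking primer ties the product to this locus. I'll put a known carrier, a noncarrier and a water blank on each plate, run standard PCR, and list the seedlings with the expected band for transplanting.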